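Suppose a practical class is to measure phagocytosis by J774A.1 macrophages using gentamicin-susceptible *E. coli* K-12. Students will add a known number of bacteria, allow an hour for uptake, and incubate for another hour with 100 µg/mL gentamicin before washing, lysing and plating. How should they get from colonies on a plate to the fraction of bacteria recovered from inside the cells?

First decide whether anything outside the macrophages will live to form a colony, since a plate cannot show where a bacterium came from.

Let N be the inoculum, f the fraction alive inside cells at lysis, E the number outside that washing would leave behind, and s the fraction of those surviving the drug. The total count is C = fN + sE, so C/N = f + sE/N. The simple ratio works when sE/N is much smaller than f.

That condition can fail with *Bordetella bronchiseptica* S798. Its recovery from J774A.1 cells is only about 0.0001, and complete killing within 30 minutes appears, on anecdotal grounds, to require around 1 mg/mL. There, one titrates gentamicin against cell-free bacteria until s is undetectably small.

This class, however, is treating susceptible *E. coli* for a full hour. The customary 100 µg/mL kills it effectively, making the second term negligible and leaving f ≈ C/N.

Keep the planned treatment. Calculate C as colonies × dilution factor × lysate volume ÷ plated volume, and report 100 × C/N as percent intracellular recovery.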